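Test fish-tank water a week or two after low-dose antibiotics have been stopped, and you might decide that the drugs never disturbed its bacteria. Yet the community can be clearly altered at the end of dosing. The difference fades quickly, possibly because water changes carry off both drugs and microbes.

A geneticist can be fooled in much the same way after deleting a gene needed by mouse sperm precursors. Cells lose the protein within days, but then die. Later tissue is dominated by cells that kept the gene, and an efficient deletion looks feeble.

In each case the evidence has left before the sample is taken, and no statistical treatment restores it.

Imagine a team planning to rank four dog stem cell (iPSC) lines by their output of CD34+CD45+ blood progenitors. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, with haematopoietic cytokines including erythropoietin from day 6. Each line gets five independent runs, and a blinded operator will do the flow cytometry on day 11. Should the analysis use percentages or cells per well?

Either measure assumes that the cells are still there to count. The progenitors stand where the altered bacteria and deficient precursors stood, and day 11 is the belated sample. The resemblance is one of timing, since the cause of this loss is unknown. The team would probably be ranking background events, and might discard its best line.

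Under this protocol, dog CD34+CD45+ cells emerge on days 6–7, as the first round cells detach and the cytokines are only just added. By day 9 they can be gone, although floating cells become ever more numerous. The collection should therefore centre on day 7. Other lines may differ, so all four need daily staining on days 5–9. The team should then multiply viable cells per well by the double-positive fraction, and compare the lines at their own peaks.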